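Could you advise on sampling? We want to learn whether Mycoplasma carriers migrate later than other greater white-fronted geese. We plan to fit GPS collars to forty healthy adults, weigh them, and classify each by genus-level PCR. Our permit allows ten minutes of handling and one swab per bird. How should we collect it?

Each bird's label will rest on a single patch of tissue, so choose that first. Microbes occupy particular parts of a host, and related ones need not share a home. Sample outside it, and even an excellent assay calls a carrier negative.

If you copied chicken practice and swabbed throats, most carriers would land in your comparison group, blurring any difference in departure dates. The mycoplasmas of geese are associated with the cloaca and reproductive tract, even in birds that are wild and well.

Spend your swab on the cloaca. On limited evidence, expect roughly three quarters to test positive there, against a few percent at the throat. Ease a sterile synthetic swab 1–2 cm into the vent and turn it against the wall, since you want lining as well as faeces. Keep it cool in PCR-compatible medium and freeze it that day at −20 °C or below. Include an internal amplification control, so that an inhibited reaction doesn't misclassify a collared bird.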